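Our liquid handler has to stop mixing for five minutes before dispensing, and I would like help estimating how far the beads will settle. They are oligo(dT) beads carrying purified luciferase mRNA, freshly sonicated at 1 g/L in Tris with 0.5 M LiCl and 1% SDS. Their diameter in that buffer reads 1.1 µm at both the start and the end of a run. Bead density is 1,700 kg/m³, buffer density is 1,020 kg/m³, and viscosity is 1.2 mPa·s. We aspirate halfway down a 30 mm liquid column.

Use Stokes' law with your measured diameter. Had these loaded beads been in deionized water, you would need to allow for faster-settling clusters forming within minutes. Your LiCl buffer contains SDS, and freshly dispersed beads remain single in it on this timescale, consistent with your readings.

Calculate v = Δρ·g·d²/(18η), where Δρ is the density difference, g is gravitational acceleration, d is diameter and η is viscosity. Your values give about 0.4 µm/s, or roughly 0.1 mm in five minutes. That is negligible at your aspiration depth, so keep the pause as programmed.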